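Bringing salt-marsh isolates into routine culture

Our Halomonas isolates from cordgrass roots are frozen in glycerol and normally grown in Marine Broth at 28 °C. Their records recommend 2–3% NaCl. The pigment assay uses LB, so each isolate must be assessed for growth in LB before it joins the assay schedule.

1. Begin with LB containing 80 g/L total NaCl, counting any in the powder. Salt needs are often higher in LB, so copying the recorded level wrongly excludes some isolates.
2. Also inoculate LB containing 20 g/L NaCl, because some prefer less.
3. Include Marine Broth to check viability, and allow 14 days because recovery can be slow.
4. Passage growers in the same medium to confirm them.
5. Retain Marine Broth for isolates failing at both levels and their recorded one. Infer a mineral requirement only when adding that mineral restores growth.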